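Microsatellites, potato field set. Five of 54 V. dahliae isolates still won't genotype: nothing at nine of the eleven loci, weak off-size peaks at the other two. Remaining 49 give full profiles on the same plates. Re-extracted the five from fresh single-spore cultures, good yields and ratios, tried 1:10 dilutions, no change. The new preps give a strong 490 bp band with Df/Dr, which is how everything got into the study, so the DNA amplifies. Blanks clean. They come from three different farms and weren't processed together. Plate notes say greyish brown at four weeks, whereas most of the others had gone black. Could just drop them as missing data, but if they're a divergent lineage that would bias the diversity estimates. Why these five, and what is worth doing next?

They probably aren't V. dahliae. My first suspect is Gibellulopsis nigrescens, a lookalike that also occurs on potato and can give the same 490 bp Df/Dr band. That would explain the failed loci and, since it forms no microsclerotia, the colour. V. isaacii, V. nonalfalfae, V. albo-atrum or V. nubilum are less likely, with the band coming from cross-priming or trace V. dahliae DNA.

Sequence ITS from all five and one good isolate using ITS1/ITS4, adding actin or TEF1 for any Verticillium, and compare with type strains, including G. nigrescens. Trust a clean sequence over the band. Meanwhile, examine the old plates microscopically. Chlamydospores alone would fit G. nigrescens, and dark resting mycelium without microsclerotia would suggest another Verticillium.

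If they are another species, exclude them as misidentified rather than missing data. Recheck your Df/Dr annealing temperature, though that may not stop the cross-reaction, and treat future positives as presumptive until sequenced. If they really are V. dahliae, retry the loci singly with annealing 3 to 5 °C lower, and report them separately, using sequence data to assess their divergence.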